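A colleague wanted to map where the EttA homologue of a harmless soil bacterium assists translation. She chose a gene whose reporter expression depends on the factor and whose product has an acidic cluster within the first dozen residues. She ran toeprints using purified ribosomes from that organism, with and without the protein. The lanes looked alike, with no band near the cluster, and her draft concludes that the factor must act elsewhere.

These lanes cannot exclude the cluster. A toeprint requires a ribosome that remains on the message, and acidic nascent peptides can destabilise ribosomes. If they detach without the factor and move onward with it, both lanes will be blank at the real site.

She should make the equivalent of EttA-EQ2 by replacing both catalytic Walker B glutamates with glutamines, keeping expression repressed until induction because it may arrest growth. EttA-EQ2 enters an empty E site and cannot hydrolyse ATP to escape. Although it holds some ribosomes at the start codon, others can reach the motif and be captured.

Next she should test buffer, active factor and mutant, initially at 5 µM protein, on both the native gene and a version with asparagine or glutamine replacing the acidic residues. A mutant-induced internal band confined to the native template would suggest a captured unstable complex. That template comparison is essential because the mutant itself inhibits translation.

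Support for this approach is limited to EttA, so she should validate any site for her homologue with reporter point mutations.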